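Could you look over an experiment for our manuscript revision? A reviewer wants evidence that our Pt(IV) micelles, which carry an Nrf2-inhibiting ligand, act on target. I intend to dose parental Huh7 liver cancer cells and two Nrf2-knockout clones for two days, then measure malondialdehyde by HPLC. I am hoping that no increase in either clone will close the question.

Two flat clones would leave it open, since both could be short of active drug. A similar particle loses its peroxidation effect in Nrf2-knockout HepG2 cells although cisplatin keeps working, probably because the deletion slows the reduction that activates Pt(IV). Here is how I would check your Huh7 clones.

Give all three lines vehicle, micelles, free cisplatin, free ligand, and cisplatin plus ligand at matched doses. Show absolute malondialdehyde as well as fold changes. You need your own cisplatin arm because laboratories get different answers on how well such knockouts respond. A rise there shows that the signal can still climb, but says nothing about micelle delivery.

Spend most of your effort on sister dishes harvested at, say, 6, 24 and 48 hours. Measure platinum per cell, then intact prodrug and liberated ligand by liquid chromatography–mass spectrometry. Do this even with normal glutathione, as activation can rely on protein cysteines.

Where a clone falls short, match its active-drug exposure to the parent's and repeat. Offer the reviewer target dependence only for a loss that persists at comparable exposure.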